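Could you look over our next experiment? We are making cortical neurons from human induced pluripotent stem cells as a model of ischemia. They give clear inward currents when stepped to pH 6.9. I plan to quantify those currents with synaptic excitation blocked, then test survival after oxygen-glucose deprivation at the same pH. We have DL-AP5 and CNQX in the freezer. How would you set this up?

Order pure D-AP5 before you begin. Your currents may come from ASIC1a, an acid-sensing channel that is directly enhanced at this pH by the L-isomer in DL-AP5. Glutamate, NMDA, AMPA and aspartate enhance it too, and diluting the racemate is no guarantee of safety.

For recordings, put 50 µM D-AP5 and 10 µM NBQX in every solution, then match corresponding solutions within 0.02 pH units. Leave over a minute between acid steps, and confirm that ASIC blockade removes the current. Before using CNQX, test it on steps from pH 7.4 to 7.0, with and without glutamate, in ASIC1a-expressing cells that lack glutamate receptors. Include each AP5 isomer, because the evidence is slim and comes from mouse neurons and transfected cells.

For survival, prepare four groups: vehicle, D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs. Measure glutamate in each. Blockers that leave the channel alone can still cause glutamate to accumulate during deprivation, increasing ASIC-dependent death. If D-AP5 fails alone but adds protection to psalmotoxin-1, suspect a concealed NMDA receptor component.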